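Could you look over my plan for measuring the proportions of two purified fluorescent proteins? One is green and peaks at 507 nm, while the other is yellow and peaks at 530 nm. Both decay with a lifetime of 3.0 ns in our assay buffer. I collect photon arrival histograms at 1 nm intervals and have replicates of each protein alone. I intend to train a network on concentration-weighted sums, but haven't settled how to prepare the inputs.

Most people would first scale the entire matrix by one number, and here I would too. That choice causes trouble when near-identical spectra distract a network from more dependable lifetime differences. Your proteins share a lifetime, so the spectrum is what separates them. Setting every channel to equal height would make all compositions look alike.

Remove background, sum the per-concentration references across the full range of fractions, and divide each result by its total counts. Scale your samples likewise, then verify the predictions against several hand-mixed protein standards.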